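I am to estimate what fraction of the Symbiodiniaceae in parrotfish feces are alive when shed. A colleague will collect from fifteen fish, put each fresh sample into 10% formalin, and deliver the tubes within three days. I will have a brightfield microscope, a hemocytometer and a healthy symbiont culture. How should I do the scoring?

My material will have been through something lethal, and I notice myself crossing off methods for that reason alone. But an assay can depend on a small feature that outlasts everything else. Alkali separates DNA strands, which should defeat sequencing preparations that need them paired, yet some cleaned alkaline extracts of tuberculosis cultures sequence well, and nobody knows why.

Formalin is my alkali. If I write off viability dyes, I must either request a needless second collection or count intact cells, probably passing some dead ones as living.

The literature offers a specific, if thinly supported, route: symbionts fixed alive in 10% formalin reportedly still exclude trypan blue, and previously dead ones stain. I will heat-kill half of a culture aliquot, fix both halves, and hold them three days. Each half and a known mixture will get five minutes in 0.16% dye. If the colours separate and the proportions come back, I will stain the feces identically and record brown/(brown + blue) for each fish.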